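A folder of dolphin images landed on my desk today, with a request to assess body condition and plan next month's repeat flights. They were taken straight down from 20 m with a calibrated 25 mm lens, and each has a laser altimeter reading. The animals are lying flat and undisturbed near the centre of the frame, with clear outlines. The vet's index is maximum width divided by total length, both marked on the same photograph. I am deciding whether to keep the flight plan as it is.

Low flights hurt precision when an altimeter converts pixels to metres, because a given height error is a larger fraction of a small height. If I needed absolute lengths, I would consider about 45 m with this lens. But the vet wants a ratio within one photograph, so width and length share a scale factor and any height error cancels. Climbing would only leave fewer pixels across the body. I'll keep the flights at 20 m, divide width in pixels by length in pixels, and average several good frames per animal.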